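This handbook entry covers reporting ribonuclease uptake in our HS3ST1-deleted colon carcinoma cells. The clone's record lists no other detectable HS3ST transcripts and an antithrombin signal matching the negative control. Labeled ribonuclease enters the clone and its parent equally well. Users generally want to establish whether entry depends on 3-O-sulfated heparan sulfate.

1. Record the clone as lacking HS3ST1-dependent antithrombin sites. Both validation assays can read negative while other 3-O-sulfated motifs remain abundant.
2. Submit both lines for heparin lyase I/II digestion and LC-MS/MS with carbon-13 standards. Request several 3-O-sulfated tetrasaccharides explicitly, because routine disaccharide analysis omits them.
3. Compare each species and the summed amount. The majority may be retained, but supporting data are too scant to predict this clone's value.
4. Declare only the eliminated structures unnecessary for entry, since ribonuclease could be using surviving or unmeasured ones.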